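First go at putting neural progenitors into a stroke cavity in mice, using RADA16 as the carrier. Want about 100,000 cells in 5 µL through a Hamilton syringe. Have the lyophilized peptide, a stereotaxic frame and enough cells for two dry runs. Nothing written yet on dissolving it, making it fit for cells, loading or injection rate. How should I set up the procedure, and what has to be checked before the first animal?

I'd start with 0.5% RADA16 in isotonic sucrose, mixed with cells immediately before each injection. Your main risk is acidity: the peptide is around pH 2 to 3, and adding salt starts gelation. Avoid neutralizing it with base first, which forms compact clumps and can increase cell death.

1. Dissolve it at 2% (20 mg/mL) in sterile water, allowing for net peptide content. Sonicate for 30 minutes and spin out bubbles. Dilute equally with sterile 20% sucrose to give 1%. Work aseptically, and check endotoxin and counterion, preferring chloride or acetate to TFA.
2. Dissociate the progenitors, strain them and hold them in medium. Just before use, wash in 10% sucrose and resuspend at 40,000 cells/µL.
3. With the mouse positioned and the hole drilled, gently mix 10 µL of cells with 10 µL of peptide. That gives 100,000 cells per 5 µL with plenty spare.
4. Backload a 10 or 25 µL Hamilton with a 26G needle. Rinse it with sucrose beforehand, since saline residue makes plugs.
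5. Inject into the cavity center at 0.5 to 1 µL/min, wait five minutes and withdraw slowly. Flush the needle with water straight away.

Use the first dry run to test survival. Eject into medium at the real rate and timing, change the medium promptly, and run live/dead staining at one and 24 hours against cells in sucrose alone. I'd want at least 70 to 80% viability. If the peptide is killing them, try 0.25% final, or suspend the cells in HBSS, which partly buffers the acid and starts gradual gelation. Neural progenitors may not tolerate the remaining acidity as MSCs do, so recheck survival and that it still injects. If neither works, switch to a neutral carrier such as hyaluronan gel.

Use the second run for delivery into 0.6% agarose or a cadaver brain, checking clogging, reflux, gelation and delivered cell number.

Before the first animal, confirm protocol approval, any immunosuppression, and cavity size and coordinates at your chosen time, commonly one to two weeks after stroke. Small cavities may not take 5 µL, so be ready to use 2 to 3 µL with more concentrated cells. Include gel-only and cell-only controls.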